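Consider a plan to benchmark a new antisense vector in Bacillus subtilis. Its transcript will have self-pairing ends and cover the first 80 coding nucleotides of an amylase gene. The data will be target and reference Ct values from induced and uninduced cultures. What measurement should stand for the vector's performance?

Each cycle doubles product, so remaining signal equals 2^(−ΔΔCt), where ΔΔCt is induced minus uninduced reference-corrected Ct. This describes only the amplified stretch. In Staphylococcus epidermidis, similar antisense can nearly erase binding-site signal while sparing downstream signal. The primary amplicon should therefore overlap the target. Excluding vector-derived product requires one primer outside it, so span +80.

Findings vary among laboratories, so assay that position and a downstream one, including induced and uninduced RNA mixed equally before reverse transcription. If the mixture falls far below their linear mean, or neither position drops, benchmark by amylase activity. Otherwise, report both, leading with the spanning amplicon.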